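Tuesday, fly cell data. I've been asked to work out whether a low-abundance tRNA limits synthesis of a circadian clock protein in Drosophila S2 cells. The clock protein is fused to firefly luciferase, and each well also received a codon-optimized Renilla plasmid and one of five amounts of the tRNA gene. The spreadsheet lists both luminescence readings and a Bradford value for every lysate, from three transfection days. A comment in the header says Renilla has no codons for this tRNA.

The template wants firefly divided by Renilla, which only works if Renilla ignores the treatment. All I have in support of that is a decoding table, and that isn't enough. Boosting scarce tRNA-Thr(UGU) in HEK293 cells increases optimized GFP, whose threonine codons supposedly belong almost entirely to a different tRNA. If both my luciferases doubled, the ratio wouldn't budge, and I'd wrongly conclude that this tRNA isn't limiting.

That precedent is one tRNA in a human line, and not every scarce tRNA behaves that way. Renilla could be fine here, but it has to show me.

So I'll start from the Bradford column. For each well I'll take firefly per microgram of protein and divide by that day's value with no added tRNA. Renilla gets identical treatment and its own graph. Protein content won't correct for uneven transfection, so I'll average the three days. I'll also request a titration with Renilla and no clock construct, in case the clock protein affects it. Only if Renilla stays level will I use the template's ratio.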